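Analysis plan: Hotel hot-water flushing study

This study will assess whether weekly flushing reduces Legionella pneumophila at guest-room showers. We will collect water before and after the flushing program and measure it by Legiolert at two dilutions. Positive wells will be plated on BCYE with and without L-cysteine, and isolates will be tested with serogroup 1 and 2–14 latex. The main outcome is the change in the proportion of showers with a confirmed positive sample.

Species identification will determine the outcome. Typical colonies showing delayed, sparse cysteine-free growth and no latex reaction will be coded as presumptive L. pneumophila, even if that growth survives subculture. Some genuine strains combine these traits, so conventional rejection could make a colonized shower appear clear.

For every positive sample, including latex positives, we will pellet 1 mL of well fluid (13,000 × g, two minutes), resuspend it in 200 µL of water, and heat it (95°C, ten minutes). Each 10 µL mip qPCR will receive 1 µL. Conflicts and counts above the action level will also receive duplicate MALDI-MS, requiring at least one score above 2.00. Identification by either method will count as confirmation.

A sample will be classed as falsely positive only after its remaining positive wells and dilutions also fail. Unresolved samples will stay presumptive, and we will calculate the outcome with them counted first as positive and then as negative.

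Support for this approach comes from groundwater and is limited. We will check its suitability for hot water by running both methods on the first positive trays.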